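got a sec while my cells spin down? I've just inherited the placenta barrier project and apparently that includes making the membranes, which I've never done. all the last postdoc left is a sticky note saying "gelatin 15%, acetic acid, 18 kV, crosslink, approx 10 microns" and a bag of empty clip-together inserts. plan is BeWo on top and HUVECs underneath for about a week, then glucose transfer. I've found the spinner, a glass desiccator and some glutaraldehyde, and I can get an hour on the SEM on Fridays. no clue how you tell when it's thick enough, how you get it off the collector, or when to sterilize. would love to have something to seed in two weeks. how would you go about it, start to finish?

Two weeks is doable: spin and crosslink before the first Friday, then soak test and sterilize in week two. Gelatin this thin tears easily and can fuse in humid glutaraldehyde vapor, so I'd spin it onto a thick polyvinylpyrrolidone (PVP) backing. The PVP seems to take up the moisture, then supports mounting and dissolves away. How much it prevents fusion is uncertain, so make some unbacked mats too.

The note omits the acid strength, so I'd start with 15% w/v gelatin in 90% acetic acid, at 18 kV, 0.5 mL/h and 12 to 15 cm. Get a spinner induction, then catch some fibers on a slide. If they're beaded, go to 20%.

Spin about 175 microns of PVP onto nonstick foil (10% w/v, 1.3 MDa, in ethanol, 5 mL/h, 10 kV, near 20% humidity and 30°C). Spin gelatin on top for 30, 60 and 120 minutes, since time is your thickness control. Stick paper frames onto the stack, cut around them and lift. On Friday, check both faces after crosslinking: expect distinct gelatin fibers above and a PVP film below. View pieces edge on, snapped in liquid nitrogen, to find which time gives 10 microns of gelatin.

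Dry the framed mats overnight, then suspend them in the desiccator above about 10 mL of 25% glutaraldehyde, sealed and without vacuum. Do this in a fume hood, as the vapor is toxic and sensitizing. Try 90 minutes at room temperature, with 2 and 6 hours as backups, and keep the shortest whose fibers survive in medium at 37°C. Leave spares soaking all week.

Air them overnight in the hood and clip them in dry, gelatin side up, without bending the brittle backing. Wet only unbacked mats first, since water and ethanol both remove PVP. Dissolve the backing in PBS, quench in 2 M glycine for four hours and rinse twice. Then sterilize with 70% ethanol for 30 minutes, three sterile PBS washes and a night in medium. Keep them wet from then on.

Seed HUVECs on the inverted inserts at about 50,000 per cm², allow 2 to 3 hours to attach, flip, and add BeWo at about 100,000 per cm² the next day. Use the b30 clone if available, as it forms better barriers. Check TEER or fluorescein leakage before glucose transfer, and include cell-free inserts to measure the membrane's own resistance.

Make twice as many as you need, and seed some commercial inserts alongside as a fallback. It's also worth emailing the postdoc for the spin and crosslinking times, which could save you a week.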